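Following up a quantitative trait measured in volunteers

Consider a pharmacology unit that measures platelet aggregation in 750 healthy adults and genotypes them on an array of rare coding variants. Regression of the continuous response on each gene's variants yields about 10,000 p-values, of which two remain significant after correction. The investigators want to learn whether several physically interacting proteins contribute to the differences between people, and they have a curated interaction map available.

An underpowered rare-variant test places many causal genes near the top of its ranking while declaring few significant. This holds for arrays and continuous traits as well as for sequenced cases and controls. HotNet2 exploits it by retaining the well-connected members of a candidate list, though it adds almost nothing from outside that list.

Candidates should accordingly reach a little beyond significance. Convert all p-values to Benjamini–Hochberg false discovery rates and accept mapped genes below 0.5. In the common event that these number under 20, accept the leading 20 mapped genes instead. Initial heat equals −log p for accepted genes and zero otherwise.

Heating just the two significant genes would forfeit the extra sensitivity and might not run. Extending to 50 or 100 invites chance connections, and fewer than half the genes returned may then be causal. Thresholds read from a local false discovery rate inflection vary too much to be trusted.

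Results belong in the report at all four edge thresholds, alongside any isolated strong hits. Because the minimum of 20 is a rule of thumb from simulation, it is prudent to shuffle the aggregation values and repeat the entire analysis.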